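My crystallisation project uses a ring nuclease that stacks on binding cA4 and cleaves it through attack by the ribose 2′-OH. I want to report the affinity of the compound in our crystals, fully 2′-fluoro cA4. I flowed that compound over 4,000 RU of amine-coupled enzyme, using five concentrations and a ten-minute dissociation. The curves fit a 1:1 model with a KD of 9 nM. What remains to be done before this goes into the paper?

Only routine validation remains. A heavily loaded chip gives misleadingly weak binding when neighbouring subunits assemble and cut the injected ligand, because the fit counts escaping products as dissociation. That would be a concern with natural cA4. Your compound has fluorine in place of every attacking hydroxyl, so that route off the surface is closed, and there is no reason to run a dilution series in search of turnover.

Keep the 1:1 analysis. Subtract both the reference surface and blank injections, and look for systematic patterns in the residuals. Make sure that your concentrations bracket 9 nM and that the signal falls enough in ten minutes to define koff. Compare the fitted Rmax with immobilised RU × ligand mass/protein mass, allowing for stoichiometry and for some protein being inactivated by coupling. Try a second flow rate as the usual check on mass transport, and collect independent repeats for an uncertainty.

If those checks pass, report the result as the KD of the fluorinated compound, together with the temperature, buffer, coupling chemistry and immobilisation level.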